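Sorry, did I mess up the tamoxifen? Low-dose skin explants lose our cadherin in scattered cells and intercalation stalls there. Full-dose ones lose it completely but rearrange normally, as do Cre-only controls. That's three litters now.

No, your tamoxifen seems to have worked: scattered loss at low dose and complete loss at full dose are just what you'd expect. Across three litters, this looks like a real result. Most likely, intercalation stalls where cells with and without the cadherin meet, because adhesion or tension is mismatched. Uniformly null tissue has no mismatch and may manage on another cadherin.

Check your existing movies first, scoring junctions as positive/positive, negative/negative or mixed. Keep shrinking and forming junctions separate, and record the surrounding cells too, since a mismatch at a group's edge can stall the exchange inside it. Stalls should concentrate at or beside mixed contacts, while the interiors of larger null patches rearrange normally.

For the next litter, keep both doses and add two in between, with matched solvent and imaging times. Stalling should rise and fall with the proportion of mixed contacts. Include Cre-only controls at the low dose if you haven't already. Fix after imaging and stain for the cadherin itself, since Cre reporters can disagree with the floxed allele at low doses. Staining for phosphorylated myosin and the other classical cadherins would help reveal border tension and compensation.

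The main alternative is that full dosing removes the protein earlier, allowing time to compensate. Imaging those explants just as the protein disappears should reveal any temporary stall. If you need independent confirmation, make mosaics with sparse viral Cre.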